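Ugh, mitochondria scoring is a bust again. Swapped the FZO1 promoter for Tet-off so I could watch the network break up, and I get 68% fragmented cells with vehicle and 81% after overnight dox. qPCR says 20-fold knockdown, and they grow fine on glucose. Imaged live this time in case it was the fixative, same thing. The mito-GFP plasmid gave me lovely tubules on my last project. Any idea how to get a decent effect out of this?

Your vehicle cells are already mostly fragmented, so the promoter swap has probably put Fzo1 at the wrong level. Too little blocks fusion, too much can clump mitochondria, and glucose growth hides both.

Image the parent with the same plasmid in log phase, and compare its FZO1 mRNA with your vehicle sample.

- If expression is low, restore the native promoter and use an auxin degron, checking for tubules before induction.
- If it's high, titrate dox until tubules return, then shut off from there.
- If it matches but only the parent has tubules, the swap could still be responsible, since normal mRNA doesn't guarantee normal function. Check whether adding back native-promoter FZO1 restores them.
- If the parent fragments too, try fresh medium, gentler mounting and less light.

Also streak on glycerol, since poor fusion causes mtDNA loss. If they're petite, rebuild with a covering FZO1 plasmid. For watching breakup live, temperature-sensitive fzo1-1 fragments within tens of minutes at 37°C.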